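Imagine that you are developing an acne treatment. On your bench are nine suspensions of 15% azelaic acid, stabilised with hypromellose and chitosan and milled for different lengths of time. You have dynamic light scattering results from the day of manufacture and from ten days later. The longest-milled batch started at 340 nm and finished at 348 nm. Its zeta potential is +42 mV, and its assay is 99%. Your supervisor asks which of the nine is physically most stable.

A suspension can grow needles several microns long while its measured mean size stays put. The instrument reports on the abundant nanoparticles in a diluted sample, and occasional needles sink or never reach the cuvette. What about that zeta potential? It speaks to aggregation. And the assay? It counts drug in crystals of any size. So you cannot answer your supervisor until you have done microscopy.

Now consider S/S₀ = exp(2γV/rRT). Here S₀ is bulk solubility, γ is interfacial energy, V is molar volume, R is the gas constant and T is absolute temperature. Shrink the radius r, and solubility S rises. Fine particles dissolve, large ones grow, and heat speeds the transfer. Your longest milling run may have made your weakest product.

Begin with fresh material, redispersed but undiluted. Inspect a fixed number of fields at 200× and 500×, photographing them without letting the slide dry. Are there needles over 2 µm? If so, record an initial failure and exclude that batch from the storage analysis.

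Next, keep the clean batches sealed for ten days, both at room temperature and at 40 °C, and inspect them again. Run light scattering alongside, using drug-saturated diluent passed through a 0.1 µm filter. Needles disqualify a batch whatever its size reading. Choose from what remains, and verify the choice in separate preparations and the final vehicle. If everything fails, ease off the milling and try hypromellose near 3%, without relying on viscosity as a guide.

Given plenty of both outcomes, you can model needle probability p against initial diameter d as ln[p/(1−p)] = a + bd, one condition at a time. Negative b implicates fine particles, and −a/b, quoted with its uncertainty, marks even odds.

Remember that the supporting evidence is thin, and size is hard to separate from milling regime. No diameter guarantees a pass, and this short screen establishes neither shelf life nor stability in a gel.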